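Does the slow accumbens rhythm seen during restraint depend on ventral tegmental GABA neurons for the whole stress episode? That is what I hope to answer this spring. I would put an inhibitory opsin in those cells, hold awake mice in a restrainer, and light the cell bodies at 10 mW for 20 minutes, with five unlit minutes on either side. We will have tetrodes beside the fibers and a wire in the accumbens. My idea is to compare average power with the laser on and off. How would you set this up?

Use eNpHR3.0, driven by continuous 532 or 561 nm light. With your preparation and power, it keeps the rhythm near 4 Hz reduced for as long as 30 minutes. With eArch3.0, the reduction wears off over one minute, possibly leading you to underrate the neurons' role later in the episode. One average across the light period would conceal that time course.

These opsins have not performed alike in every laboratory, so use your tetrodes to check a few mice first. Pick out responsive units with one-second pulses spaced by ten seconds, and then run the full session. Convert firing in each two-minute bin to a percentage of the first five unlit minutes, and test it against 100% with Bonferroni-corrected one-sample t tests. Inspect the last five unlit minutes for rebound. Bin accumbens power the same way, including in fluorophore-only mice given matching light.

If firing recovers under light or overshoots afterward, try a shorter exposure or validate another inhibitor. Otherwise, continue with eNpHR3.0 and answer your question from the early and late bins separately.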